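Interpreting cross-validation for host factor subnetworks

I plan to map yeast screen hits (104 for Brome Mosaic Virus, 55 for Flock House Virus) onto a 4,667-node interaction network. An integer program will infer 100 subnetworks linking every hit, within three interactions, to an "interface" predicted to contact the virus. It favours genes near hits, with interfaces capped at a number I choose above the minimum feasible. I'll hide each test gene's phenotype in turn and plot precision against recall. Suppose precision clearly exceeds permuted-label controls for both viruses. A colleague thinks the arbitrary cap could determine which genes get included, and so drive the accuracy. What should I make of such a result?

If this result eventually proved misleading, the cap would be a natural place to look, because permuting labels at one setting says nothing about other settings. The cap does affect which interfaces are chosen and which routes reach them. To drive accuracy, though, it would have to change substantially how hidden hits rank against hidden non-hits. That ranking comes mainly from proximity to the remaining hits, the three-interaction limit and inclusion frequency across 100 solutions. A gene in a complex full of hits should score well under most feasible caps. The cap itself carries no phenotype information, and your permuted runs face the same kind of constraint. I would expect it to shift marginal genes and nudge the curve, without creating a clear advantage for both viruses.

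Working further back, the step permutations could miss is leakage of the hidden label. If candidate paths or proximity scores were computed with the test gene still counted as a hit, or you chose the cap for its test performance, precision would be inflated. Hiding the phenotype before building each problem and fixing the cap rule beforehand prevents this, and nothing in your plan suggests otherwise.

Simple permutations also break any tendency for hits to be highly connected, so hubs could account for some of the advantage. They would have to account for nearly all of it to overturn your reading. That is less likely than hits clustering in shared complexes and pathways, and degree-matched permutations would measure their share.

I would take the result as real evidence that the method predicts held-out host factors from network context, with the cap unlikely to be responsible. Showing curves for a few caps, from near the minimum upwards, should answer your colleague, and I expect them to be similar. The particular interfaces remain hypotheses, since this cross-validation tests phenotypes and does not test contact with the virus.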